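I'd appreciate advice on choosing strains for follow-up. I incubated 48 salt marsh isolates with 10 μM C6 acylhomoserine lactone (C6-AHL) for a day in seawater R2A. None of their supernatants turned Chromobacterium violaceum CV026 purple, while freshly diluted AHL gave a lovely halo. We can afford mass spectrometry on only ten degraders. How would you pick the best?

Repeat the screen with cells resuspended in phosphate-buffered saline (PBS) before picking any. Seawater R2A can wipe out the halo without bacteria, and your fresh standard cannot reveal that.

Grow the strains as before, spin down 0.5 mL, and replace all the medium with 0.5 mL of PBS containing 10 μM C6-AHL. Shake overnight at 30°C, including a tube of that solution without cells. If this control gives a strong CV026 halo, send for analysis the strains with the weakest halos and a final pH below 7.5.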